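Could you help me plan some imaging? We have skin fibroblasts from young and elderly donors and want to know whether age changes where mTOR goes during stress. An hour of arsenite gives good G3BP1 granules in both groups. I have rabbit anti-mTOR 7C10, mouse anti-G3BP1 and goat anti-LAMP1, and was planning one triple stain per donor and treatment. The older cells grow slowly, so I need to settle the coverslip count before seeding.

Seed four coverslips per donor and treatment, plus controls, and get a second mTOR antibody. Your 7C10 reports the lysosomal population, so an age difference in granules could pass unnoticed.

1. Give the first coverslip your planned triple stain.
2. On the second, replace 7C10 with Santa Cruz sc-1549-R, which detects granule mTOR. This is the essential addition, and it needs its own coverslip because it is also rabbit. If you cannot source it, test antibodies to other epitopes on arsenite-treated cells.
3. Use the remaining two for Raptor with each marker, because lysosomes can retain mTOR staining after this mTORC1 subunit has left.
4. Read lysosomal enrichment from 7C10 and granule enrichment from sc-1549-R, each as mask intensity divided by neighboring cytoplasm. Compare ages within each readout, and avoid a granule-to-lysosome ratio across antibodies.

Pilot this in your fastest-growing line with paraformaldehyde and Triton. The antibodies' preferences are supported only qualitatively and need confirming in fibroblasts. Make sure mTOR siRNA reduces both signals, above all in granules, before using your scarce cells.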